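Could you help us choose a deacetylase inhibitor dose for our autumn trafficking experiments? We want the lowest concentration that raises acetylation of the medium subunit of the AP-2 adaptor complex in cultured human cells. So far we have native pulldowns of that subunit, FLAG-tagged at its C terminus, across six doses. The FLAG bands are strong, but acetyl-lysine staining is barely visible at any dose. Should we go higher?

Before raising the dose, repeat the series with the medium subunit untagged. Even a short terminal tag may suppress acetylation, which could make an effective dose look inactive.

Tag a stable AP-2 partner that migrates elsewhere, recover the intact complex, and confirm the native medium subunit's band. Divide its acetyl signal by its recovered amount, then choose the lowest dose, if any, that reproducibly exceeds vehicle.

This precaution comes from yeast Shs1 and may not apply to your protein, so include your FLAG construct and compare the normalized signals.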